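Low activity per molecule of secreted myeloperoxidase is easily read as proof that a cell line makes inferior enzyme. In fact, peroxide in the culture inactivates it after secretion, while antibodies still count the dead protein. Catalase prevents this by destroying peroxide, provided it is present during culture.

Antigen-coated assay beads also change before use. Over weeks of refrigeration, some signals climb and others sink, probably because the attached proteins are unstable, so aliquots are best frozen immediately after coupling. Both materials deteriorate during an apparently idle interval, and both need protection from its start.

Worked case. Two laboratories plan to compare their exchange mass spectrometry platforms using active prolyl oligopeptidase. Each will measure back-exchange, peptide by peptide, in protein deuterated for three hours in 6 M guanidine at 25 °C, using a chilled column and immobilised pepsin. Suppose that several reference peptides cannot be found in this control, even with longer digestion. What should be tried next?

The procedure contains a holding period during which the sample is merely presumed inert. Any chemistry that persists will deplete the original form. Guanidine is being trusted as the refrigerator was, while residual protease activity, like the peroxide, does its damage before collection. Enzyme that is still folded probably attacks unfolded neighbours, removing peptides containing proline and alanine from the comparison. Freezing would stall deuteration too, so the remedy must resemble catalase and remove just the harmful activity.

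A protease can digest itself in 6 M guanidine even when it ordinarily accepts only short peptides, though the evidence is confined to this enzyme. Saturate it with an active-site inhibitor before unfolding it. Begin with a 13-fold molar excess for 30 minutes at 25 °C, and check activity, since the necessary dose is not established. The lost peptides should then reappear. Alongside it, deuterate a solvent-only portion to supply the catalytic peptide, if it survives, because a covalent inhibitor shifts that peptide's mass.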